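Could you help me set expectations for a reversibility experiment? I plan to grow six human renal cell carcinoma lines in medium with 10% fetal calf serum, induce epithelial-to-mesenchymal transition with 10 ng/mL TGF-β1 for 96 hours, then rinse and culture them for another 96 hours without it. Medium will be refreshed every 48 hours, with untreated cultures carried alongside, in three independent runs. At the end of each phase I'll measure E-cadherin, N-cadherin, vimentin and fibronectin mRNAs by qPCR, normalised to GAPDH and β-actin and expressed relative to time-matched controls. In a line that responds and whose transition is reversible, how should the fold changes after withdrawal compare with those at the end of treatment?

I start from what withdrawal does to the signal. Once TGF-β1 is removed, SMAD phosphorylation generally falls within hours, and the transcription factors that drive the transition decline after it. Unless the cells maintain the state themselves, their marker mRNAs should then drift back towards those of untreated cells. Time-matched controls account for much of the change due to culture age and for the background TGF-β in serum.

I do wonder whether the induction could be too weak, so that an apparent reversal would only be the relaxation of cells that had barely changed. For that to matter, the dose would have to sit low on the response curve, or the exposure would have to end before the transcripts had moved. But 10 ng/mL is about 400 pM, generally a saturating concentration, and it is replenished at 48 hours. Four days is ample for these mRNAs to respond. Weeks of treatment might produce a more stable state, but that is a different question. A weak response here would more likely reflect the line itself, since many renal carcinoma lines start with high vimentin and little E-cadherin.

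I also consider whether leftover or autocrine TGF-β could prolong the signal. A rinse and two additions of fresh medium should leave little of the added ligand, while an autocrine loop strong enough to hold the state would be real persistence. Slow mRNA turnover could leave some residual change, but 96 hours should allow most of it to decay.

So in a responsive, reversible line, I expect the fold changes after withdrawal to be clearly closer to 1 than at the end of treatment. N-cadherin, fibronectin and vimentin should fall from above 1, and E-cadherin should rise from below 1, wherever each had responded. As a rough illustration, fibronectin might go from 5 to between 1 and 2, and E-cadherin from 0.3 to between 0.7 and 1. Recovery need not be complete or equally fast for every marker.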